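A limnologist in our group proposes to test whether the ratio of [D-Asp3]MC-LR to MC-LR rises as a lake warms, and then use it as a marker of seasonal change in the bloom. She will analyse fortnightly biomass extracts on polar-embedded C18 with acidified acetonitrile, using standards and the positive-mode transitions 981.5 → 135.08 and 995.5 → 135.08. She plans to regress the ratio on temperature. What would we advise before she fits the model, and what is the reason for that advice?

She should first establish what her numerator measures. Isomers called dmAdda variants lack a methyl on the Adda backbone, whereas her analyte lacks one at residue 3. Their masses match, and both keep the Adda terminus that yields 135.08. They also overlap on her column type, so any present would inflate the ratio.

That reason is established, with the overlap known from engineered E. coli extract. Evidence in blooms is limited to apparent analogues, and whether they would create a seasonal trend in her lake is unknown.

She should run extracts from across the season beside the standard, identifying the analyte by 539.3, 375.2 and 599.4. If 553.3, 361.2 and 585.3 rise together under it beyond the standard's signals, the variants are present. She can then try 539.3 with 375.2 as qualifier. Both are weak at low levels and need quantitative validation, and a standard must confirm separation from [Dha7]MC-LR, which also gives 539.3.

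If adequately sensitive checks are negative, she can fit the model. If they are positive, she should model a summed-isomer ratio until a selective transition is validated.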